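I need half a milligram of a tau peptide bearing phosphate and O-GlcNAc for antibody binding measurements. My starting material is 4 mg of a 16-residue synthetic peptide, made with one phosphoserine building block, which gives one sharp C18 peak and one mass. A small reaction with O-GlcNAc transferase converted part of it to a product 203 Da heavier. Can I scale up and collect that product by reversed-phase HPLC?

Yes, glycosylate the phosphopeptide and purify it as you propose. Reaction order becomes a concern with enzymatically phosphorylated tau protein, whose molecules differ in the number and position of their phosphates. That mixture probably conceals the small retention change caused by O-GlcNAc, so such preparations are glycosylated and enriched before any kinase is added.

Your phosphate was installed during synthesis, at the same position in every molecule. There is no spread of phosphoforms to conceal the product, and you have an ordinary separation of a short peptide from its glycopeptide. Starting over with unphosphorylated peptide and a kinase would only sacrifice your defined site.

Inject a little of the existing reaction first, as you would for any new peptide separation. Run a shallow acetonitrile gradient around the parent's elution point, and look for the glycopeptide, which usually emerges slightly earlier. Then scale up, collect narrow fractions and pool those showing the 203 Da gain without the parent mass. Recovered starting peptide can be desalted and reacted again if you fall short.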